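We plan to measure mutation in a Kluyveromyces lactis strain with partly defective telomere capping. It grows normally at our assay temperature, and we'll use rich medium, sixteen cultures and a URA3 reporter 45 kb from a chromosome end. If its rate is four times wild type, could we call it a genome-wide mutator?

You would be relying on growth, a population average, to vouch for every cell. Averages bury severe changes in a minority. Similarly, pulling down all copies of a protein complex can miss remodeling in the few bound to a kinase.

Here, healthy cells could conceal a few with long, hypermutable single-stranded ends, making a local effect look global. In Saccharomyces, a normally growing Cdc13 mutant can resect beyond 70 kb, roughly quadrupling mutation at 50 kb, with no increase by about 90 kb.

For your species that is only a suspicion. Before concluding anything, move the reporter to about 70 kb and to well beyond 90 kb, with matched wild-type strains. An excess caused by resection should fade inward, while a genome-wide one should persist.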